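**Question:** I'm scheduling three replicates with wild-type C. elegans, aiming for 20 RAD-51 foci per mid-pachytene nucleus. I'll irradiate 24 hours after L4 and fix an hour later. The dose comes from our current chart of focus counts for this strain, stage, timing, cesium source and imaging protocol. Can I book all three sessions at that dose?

**Best answer:** Your schedule rests on a prediction, and predictions mislead when they import another system's rates. Rats may exhale almost none of a drug's radiolabel, for instance, while mice exhale plenty.

The equivalent here would be dosing from standard break yields, which come from mammalian cells and crossover markers. For unknown reasons, these nuclei can gain just 0.7 foci per Gy, a third of that prediction, totalling about 12 at 10 Gy and 25 at 30 Gy. Labs' results are mixed, so the response needs checking locally.

Your chart is that check. It records the right quantity under your own conditions, so nothing has been imported. Your target also shouldn't need anything near 60 Gy, where focus positions shift. Book all three at the dose your counts give.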